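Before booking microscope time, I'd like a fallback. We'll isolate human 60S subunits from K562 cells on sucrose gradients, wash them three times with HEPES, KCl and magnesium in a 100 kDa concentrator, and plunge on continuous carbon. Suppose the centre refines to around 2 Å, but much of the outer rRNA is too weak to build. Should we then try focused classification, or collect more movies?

Both options assume that the particles reach the grid unharmed, although you will have replaced their medium on the way. Cleaning a specimen can remove an unrecognised stabiliser. A robust centre may survive that while delicate projections lose their structure, and no amount of averaging restores them.

Your washes remove sucrose, without which free 60S subunits can aggregate or become disordered at the edges, even on carbon. It may protect them at the membrane or air–water interface. You could spend another session imaging damage and end up calling it flexibility.

I would first remake the sample with more sucrose, or better still, make it that way from the outset. Use a single sixfold dilution to reach 12%, concentrate to about 2 µM, and dilute tenfold at plunging to leave 1.2%. The evidence for that exact level is thin, so screen nearby values. Compare against the washed sample at matched particle numbers and about 6 Å. Recovered rRNA would implicate the preparation, and you can save focused classification for what stays weak.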